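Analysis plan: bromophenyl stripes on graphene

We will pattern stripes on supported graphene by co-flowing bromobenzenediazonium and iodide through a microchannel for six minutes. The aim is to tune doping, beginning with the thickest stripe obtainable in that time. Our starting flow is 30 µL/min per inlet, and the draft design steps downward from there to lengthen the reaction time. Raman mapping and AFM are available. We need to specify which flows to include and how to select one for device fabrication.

The design will include 6, 30 and 120 µL/min per inlet, each run for six minutes on two separate samples. A purely downward series could miss the best setting. With the nitro analogue on graphite, short runs give a monolayer at both slow and very fast flow, and about twice that mid-channel at intermediate flow. Slow flow, presumably held back by accumulating iodine, nearly catches up by an hour. Our salt and substrate may shift or remove that maximum.

The primary outcome will be AFM step height across a scratch, corrected for the step on uncoated graphene. All measurements will be made on the centreline, halfway along the channel. Hole area fraction will be the secondary outcome. Raman D/G will not serve as a thickness measure, since on graphite it barely changes where thickness does.

A flow that leads by more than the spread between duplicates will be adopted, and longer runs will be tried first for thicker stripes. Failing such a lead, we will fabricate devices at the flow offering the best coverage for the reagent used.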